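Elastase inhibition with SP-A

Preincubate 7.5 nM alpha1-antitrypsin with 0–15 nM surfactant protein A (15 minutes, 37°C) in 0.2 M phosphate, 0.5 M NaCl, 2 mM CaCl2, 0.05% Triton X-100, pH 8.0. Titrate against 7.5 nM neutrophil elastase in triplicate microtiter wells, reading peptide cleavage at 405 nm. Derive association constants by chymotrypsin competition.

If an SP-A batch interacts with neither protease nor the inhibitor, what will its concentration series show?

Alpha1-antitrypsin traps elastase in an essentially irreversible 1:1 complex, and the rate of colour formation at 405 nm reports the enzyme left free. With an association constant of roughly 10⁷ M⁻¹ s⁻¹, nanomolar mixtures react largely within minutes. In the competition assay, elastase and chymotrypsin share a limited amount of inhibitor according to their association rates, so the elastase constant is obtained relative to the known chymotrypsin value. SP-A must change the available inhibitor, the enzymes' activity or those rates to alter either result.

At such low concentrations, even an inert protein can sometimes appear active by coating the plastic and sparing enzyme or inhibitor from adsorption. That would require appreciable losses in the wells without SP-A. Here every well contains 0.05% Triton X-100, roughly 500 µg/mL, and the high salt also discourages elastase from sticking. The highest SP-A concentration adds only about 10 µg/mL even if expressed as the full oligomer, so it offers little extra protection.

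The concentration series will therefore be flat. Residual elastase activity at each SP-A concentration will match the zero-SP-A wells within triplicate scatter, and will be low at equimolar inhibitor if the antitrypsin is fully active. The titration curves will overlap and reach the same equivalence point. The inhibitor will divide between elastase and chymotrypsin in the same proportions throughout, giving an unchanged association constant from 0 to 15 nM SP-A.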